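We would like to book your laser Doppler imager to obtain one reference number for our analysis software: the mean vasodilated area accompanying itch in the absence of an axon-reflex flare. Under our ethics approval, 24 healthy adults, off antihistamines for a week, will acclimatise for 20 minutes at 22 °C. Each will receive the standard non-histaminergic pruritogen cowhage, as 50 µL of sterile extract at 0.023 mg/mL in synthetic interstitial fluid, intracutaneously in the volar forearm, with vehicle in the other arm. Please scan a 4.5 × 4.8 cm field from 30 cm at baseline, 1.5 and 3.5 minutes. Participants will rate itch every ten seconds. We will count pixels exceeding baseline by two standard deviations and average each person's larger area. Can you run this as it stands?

The imaging conditions are reasonable. A week without antihistamines is adequate for the usual drugs, acclimatisation should steady the baseline, and scans at 1.5 and 3.5 minutes should catch an early vascular response. Taking the larger area inflates the mean somewhat, and a two standard deviation threshold admits some noise pixels, but both are acceptable if the software uses the same definition. The needle and fluid will cause some local hyperaemia, which the vehicle arm will reveal.

The harder question is whether this stimulus supplies the condition that the number is meant to represent. Cowhage owes its reputation for itch with little or no flare to spicules, which deposit minute amounts of the protease mucunain at scattered points around the dermal and epidermal junction. There it mainly excites polymodal nociceptors, which produce little spreading vasodilation. This protocol instead places 50 µL, containing about 1.15 µg of extract, as a bolus in the dermis. That exposes mast cells, vessels and deeper nerve endings, including the mechanically insensitive fibres that drive the axon-reflex flare. Mast cell activation or direct recruitment of those fibres could produce a flare, so the label non-histaminergic cannot be assumed to survive the change of route.

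A flare is not certain at this dose, but the design would not protect the reference value from one. Vehicle controls for the injection and not for the extract's actions, itch ratings do not identify the pathway, and the pixel count treats local and axon-reflex vasodilation alike. Averaging 24 people could thus give a precise number for the very response that was meant to be absent.

The full series should therefore not be booked as it stands. The imager should first be used for a pilot in about four to six volunteers, comparing injected extract, vehicle and conventional spicules, with an ethics amendment if required. If the extract causes itch without vasodilation spreading beyond the bleb and the vehicle response, the study can proceed as written; otherwise, spicules should supply the reference. Confidence is high that this check is warranted, although whether the injection will actually flare remains open.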